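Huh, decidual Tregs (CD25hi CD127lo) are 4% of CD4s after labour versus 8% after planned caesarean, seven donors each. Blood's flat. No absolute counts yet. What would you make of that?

It looks like a plausible local effect of labour, but you can't yet say that Tregs are lost. My first guess is dilution by conventional CD4 cells, since labour is inflammatory and recruits leukocytes to the decidua. Roughly doubling those would take you from 8% to 4% without losing a single Treg. Flat blood argues against a systemic shift.

There are three other explanations I'd consider:

- The gate may behave differently after labour. Activation changes CD25 and CD127, and unplanned deliveries often wait longer before processing. Compare CD25 intensity, viability and time to digestion, and add FOXP3 and Helios to confirm identity. Some decidual Tregs express CD127 even without labour, so CD25hi CD26lo may capture them better. That may not hold everywhere, so compare both gates for purity and recovery of FOXP3+ Helios+ cells in each delivery group. Keep your current gate for blood.
- Laboured tissue may contain more blood. That would pull the frequency towards the blood value, so it only fits if your blood Tregs are around 4% or lower. More naive CD45RA+ CCR7+ cells and fewer CD69+ cells would be the clue, and thorough rinsing helps.
- Tregs may really leave or die. In that case, their number per gram should fall, including when you define them by FOXP3.

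First, plot all fourteen donors and put a confidence interval on the difference, because two unusual samples can drive a result at this size. Regate with the delivery group hidden, and check gestational age, induction, time since membrane rupture and any infection.

For the next samples, take the same region, weigh the blotted tissue, and add counting beads to a known fraction of the digest before any gradient. Report both Tregs and conventional CD4 cells per gram. Stable Tregs with more conventional cells means dilution, whereas fewer Tregs with stable conventional cells supports loss. If you have tissue blocks from the existing donors, CD4 and FOXP3 staining gives you densities without digestion bias.

A few caesareans performed during labour would help separate labour from delivery route. For now, I'd describe it as a lower proportion of CD25hi CD127lo cells among decidual CD4 cells after labour.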